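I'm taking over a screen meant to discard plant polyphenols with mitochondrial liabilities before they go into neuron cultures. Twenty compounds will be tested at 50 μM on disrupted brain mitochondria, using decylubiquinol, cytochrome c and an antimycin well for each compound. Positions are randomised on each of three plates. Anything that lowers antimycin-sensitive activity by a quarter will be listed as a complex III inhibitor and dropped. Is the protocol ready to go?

Edge effects are what people usually ask about in a screen, but randomising every plate keeps them from consistently penalising one compound.

I'm less comfortable with judging redox-active candidates by a single net figure from a redox assay. A net figure presumes that whatever continues under blockade was also going on, at the same pace, without it. A candidate that reacts with the substrates can upset that, because it has them to itself only when the enzyme is stopped. An enlarged blank then reads as lost activity.

Resveratrol at this dose can produce such a loss with no fall in the total, probably by moving electrons nonspecifically. I don't know which of my twenty will do likewise, but the rule as written could throw out the most readily oxidised ones for a liability that I never demonstrated.

It needs one revision before I start. The results sheet will show each compound's total rate, antimycin rate and difference as neighbouring bars in absolute units, together with their changes from vehicle. Hits with a lower total and a stable blank will be listed as likely inhibitors. Those with a raised blank will be held as unresolved, and tried without mitochondria against cytochrome c, quinol and the pair. Because a side reaction could also hide true inhibition, I'll let oxygen consumption inform their fate, and won't drop any on the subtracted value alone.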